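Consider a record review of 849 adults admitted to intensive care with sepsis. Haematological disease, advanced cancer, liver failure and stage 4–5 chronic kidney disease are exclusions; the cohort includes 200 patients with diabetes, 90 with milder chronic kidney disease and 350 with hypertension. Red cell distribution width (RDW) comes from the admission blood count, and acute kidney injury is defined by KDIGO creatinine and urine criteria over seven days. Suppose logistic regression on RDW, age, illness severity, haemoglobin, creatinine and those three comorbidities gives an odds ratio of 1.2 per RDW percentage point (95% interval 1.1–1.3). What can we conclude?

RDW was developed to help classify anaemia, and it reflects a patient's own red cell production and survival provided the circulating population has not been substantially altered by transfusion. Using the admission count limits that problem, while the exclusions and haemoglobin adjustment address several other major causes of a wide distribution. Some patients may have been transfused earlier, but they would need to be numerous and especially prone to kidney injury to generate the whole association.

Chronic kidney disease is a more obvious concern, since it can raise both RDW and susceptibility to acute injury. Here, however, advanced disease is excluded, milder disease affects only about 11% of the cohort, and both the diagnosis and creatinine are in the model. Any spurious association would have to come from renal impairment captured by neither variable. It would need strong links to both RDW and outcome to explain odds about 1.7 times higher across three RDW points, which is unlikely.

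The KDIGO creatinine criteria rely on a meaningful baseline and reasonably stable creatinine production and distribution. Sepsis meets these conditions imperfectly, because fluids dilute creatinine, production can fall, and injury may precede admission. Urine criteria and seven days of observation recover many otherwise missed cases. The remaining error blurs the timing of onset, but there is little reason for it to track RDW closely enough to create this result.

The ordinary reading stands. Among septic intensive care patients meeting these criteria, higher admission RDW is associated with acute kidney injury within seven days, independently of the modelled factors. Each percentage point corresponds to about 20% higher odds, with an interval of 10–30%. Including milder kidney disease does not invalidate that finding, although the odds ratio alone establishes neither causation nor useful prediction for individual patients.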